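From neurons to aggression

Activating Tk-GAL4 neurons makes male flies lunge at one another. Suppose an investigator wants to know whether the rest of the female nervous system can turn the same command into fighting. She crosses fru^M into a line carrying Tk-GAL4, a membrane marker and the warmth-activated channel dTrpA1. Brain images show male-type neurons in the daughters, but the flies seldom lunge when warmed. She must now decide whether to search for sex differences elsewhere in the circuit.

That decision depends on whether the females possess the whole cluster. Daughters of this cross are fru^M/+, and in that genotype the male neurons are only partly specified. Weak aggression could therefore reflect an incomplete set of activated cells. The same single copy of fru^M, placed opposite the fru^4-40 deficiency, yields male cell number and gross morphology. Why the second allele matters is unknown.

The investigator should breed the deficiency into her activation line and repeat the assay with fru^M/fru^4-40 females. Males of that genotype, together with +/fru^4-40 and +/+ males, show whether the alleles themselves have effects, while females without fru^M supply the baseline. If expression needs restricting, Otd-nls:FLPo is preferable to fru^FLP, which is a partial loss-of-function allele.

Anatomy is checked before behavior is interpreted. She should look for roughly five to six FruM-positive labeled cells per hemibrain and compare their registered projections with those of males.

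Even fully equipped females can be expected to lunge far less than males. With the cluster verified, however, that gap becomes a sound reason to examine its physiology and the rest of the circuit.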